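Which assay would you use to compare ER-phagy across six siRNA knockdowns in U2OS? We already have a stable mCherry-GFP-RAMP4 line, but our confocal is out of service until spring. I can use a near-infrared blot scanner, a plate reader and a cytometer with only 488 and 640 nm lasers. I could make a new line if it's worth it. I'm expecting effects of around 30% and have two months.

I would use your existing line for a cleavage assay on the near-infrared scanner. mCherry resists lysosomal digestion, so the free fragment reports ER delivery. Your cytometer excites mCherry poorly, and a plate reader is unlikely to resolve a 30% change in the small fraction of GFP that gets quenched.

1. Spend two weeks on a pilot. Compare complete medium with 6, 12 and 16 hours in EBSS, inducing the reporter beforehand if necessary. Choose the earliest time giving a strong fragment, confirm that 100 nM bafilomycin A1 blocks the increase, and check linearity with a lysate dilution series.
2. Transfect with 10 to 20 nM siRNA and starve 48 to 72 hours later. Include non-targeting and FIP200 or ATG7 controls. With fed and starved samples, that makes sixteen lanes, which fit on one midi gel.
3. Load about 20 µg, transfer to low-fluorescence PVDF, stain for total protein and detect mCherry in the 800 nm channel. Heat samples identically, for example at 70 °C for ten minutes, because boiling promotes mCherry fragmentation.
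4. Divide free mCherry, near 27 kDa, by free plus full-length signal. This corrects for loading and reporter expression. Some tandem reporters release the two fluorophores still joined, so if your pilot shows a bafilomycin-sensitive band near 54 kDa, count it as cleaved product too.
5. Run four to six independent transfections over the next month, verifying knockdown. Analyse log ratios with experiment as a block and Dunnett's comparisons against the non-targeting control. Keep the final fortnight for confirming hits with a second siRNA.

A new line is worthwhile if pilot replicates vary by more than about 15%, or if pre-existing free mCherry masks induction. I would choose ER-targeted Halo-GFP-KDEL, because Halo resists degradation only after binding ligand, giving you a clean starting point. Pulse with 100 nM ligand for 20 minutes, wash, starve and blot for Halo. A lentiviral pool takes two to three weeks, so order the plasmid now as insurance.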